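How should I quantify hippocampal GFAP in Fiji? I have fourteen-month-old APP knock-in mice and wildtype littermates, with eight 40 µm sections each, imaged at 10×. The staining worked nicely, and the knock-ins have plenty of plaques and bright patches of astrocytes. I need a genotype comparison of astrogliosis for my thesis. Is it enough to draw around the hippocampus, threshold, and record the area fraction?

Those bright patches tell you that the response is focal. Astrocytes outside them may be losing GFAP, and area fraction lumps the loss together with the gain. Your knock-ins could even come out below wildtype. Keep that measurement, but add clustered coverage from the same mask and show both by subregion.

1. Save outlines of the entire hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare at matched levels. One layer can go up while the larger region goes down.
2. Set the spatial scale, convert to 8-bit, and use an identical threshold for everything. Measure positive area inside each outline.
3. On that binary image, run Analyze Particles with Size at 1400–Infinity µm², Circularity at 0–1, and Show set to Masks. Don't use watershed, which breaks clusters apart, or hole filling, which inflates them.
4. Put the saved outlines on the filtered mask and measure the remaining area.
5. Add up the sections for each mouse and region. Total coverage is 100 × Σ positive area / Σ region area. Clustered coverage is 100 × Σ remaining area / Σ region area.
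6. Test genotype on both, including litter in the model and correcting for multiple comparisons.

Try the size limit on a few pilot images first. It should discard most individual astrocytes and keep the patches you can see. Commit to it before looking at group differences. Some wildtype signal will pass because normal cells touch, but extensive surviving networks mean your threshold or limit needs another look.

If clustered coverage is up while total coverage is level or down, that points to focal astrogliosis. Co-stain for amyloid before writing "plaque-associated" in your thesis.

Don't count on a reversal, though. The evidence for it is thin, and most labs report higher totals. See what your tissue does by viewing the masks over the raw images and rerunning with slightly different settings.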